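How long must you wait before saying that nothing happens? Give red blood cells Yoda1, which opens an ion channel, and in calcium-rich saline they lose water within half an hour. In culture medium it takes about six hours, probably because there is less calcium. Carry the first schedule into the second experiment and you'll reject a working drug. Any clock set by favourable conditions can run out before a slower response begins.

Now try a choice from cancer biology.

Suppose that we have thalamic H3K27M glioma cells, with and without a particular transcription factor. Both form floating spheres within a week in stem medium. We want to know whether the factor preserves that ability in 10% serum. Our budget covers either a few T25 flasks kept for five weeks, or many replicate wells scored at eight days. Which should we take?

Notice why eight days sounds sensible: it's long enough in stem medium. Stem medium is our saline, serum is the slow condition, and sphere formation is the response we might miss. At eight days both genotypes will be lying flat, and all those replicates would lend confidence to the mistaken view that the factor hardly matters.

Red cells can't tell us what comes next. You have to know that these cultures die back for two to three weeks, after which controls may produce fresh spheres while knockouts produce none. The resistant cells are also rare, so small wells may hold too few.

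Take the flasks, then. Seed a million cells in each, keep the floating cells when you feed, and count spheres at weeks four to five. And when you harvest, keep spheres apart from the attached layer, because attached controls can silence the factor and masquerade as knockouts.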